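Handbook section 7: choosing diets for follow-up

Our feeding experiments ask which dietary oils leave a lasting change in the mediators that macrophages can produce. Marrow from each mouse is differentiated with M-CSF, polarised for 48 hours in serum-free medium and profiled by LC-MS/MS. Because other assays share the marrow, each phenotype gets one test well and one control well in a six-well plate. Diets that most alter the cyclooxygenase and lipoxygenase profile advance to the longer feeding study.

1. Match diet groups by sex, because females' cells can produce severalfold more mediators.
2. Reserve one batch of sterile-filtered Staphylococcus aureus-conditioned medium as the stimulus. This is the key choice. It usually elicits substantially more COX and 5-, 12- and 15-LOX products here than A23187 (2.5 µM, 15 minutes), whose weak effect could make different diets look alike.
3. Pilot the batch for induction and viability, since supporting evidence is modest and other labs have had uneven results. Titrate dose and duration if either disappoints.
4. Cover cells with 1.5 mL PBS containing 1 mM calcium chloride, add 15 µL stimulus (1%), and allow 3 hours at 37 °C for products to form. Include 1% uninoculated broth controls and a cell-free blank to reveal background.
5. Stop each supernatant in 3 mL ice-cold methanol with deuterated standards, which correct for losses. Precipitate protein at −20 °C for over 2 hours, then centrifuge, acidify and extract on C18.
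6. Normalise to protein and divide test by control for each class. Rank diets on stimulated amounts only where induction is confirmed, because an unresponsive class says little about capacity.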